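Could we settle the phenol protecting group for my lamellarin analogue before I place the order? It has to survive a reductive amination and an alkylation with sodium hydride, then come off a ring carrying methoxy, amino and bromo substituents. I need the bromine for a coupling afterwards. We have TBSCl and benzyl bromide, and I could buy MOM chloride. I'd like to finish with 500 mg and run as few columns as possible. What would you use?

I'd order MOM chloride. The ether survives both steps and comes off with acid, leaving the methoxy group and, with the right acid, the bromine intact. Aryl TBS ethers are unreliable with sodium hydride, and hydrogenolysis of benzyl risks debromination.

- To protect, use 1.5 equiv MOM chloride and 2 to 3 equiv DIPEA in dichloromethane, from 0 °C to room temperature, before introducing any free amine. Aqueous workup with a dilute NaOH wash usually avoids a column.
- For the reductive amination, sodium triacetoxyborohydride with an equivalent of acetic acid is fine. Save your column for after the alkylation.
- To deprotect, 1 to 2 M HCl in methanol at room temperature to 40 °C is usual. If your bromine is para to the phenol and ortho to the amine, though, HCl can replace it with hydrogen or chlorine, probably through reversible debromination. In that case order acetyl bromide to make HBr: slowly add 4 equiv to the substrate in dry methanol (0.1 M) at −60 °C, stir 30 minutes, then 12 hours at room temperature. Either way, concentrate and triturate with ether. Allow extra base for this salt in the coupling.

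MOM chloride is a volatile carcinogen, so keep it in the hood and stir the finished reaction with aqueous ammonium chloride to destroy the excess. If you'd rather avoid it, use benzyl and remove it with boron trichloride and pentamethylbenzene at −78 °C, which normally spares methoxy groups.

If the route allows, leave the MOM on through the coupling, since free aminophenols oxidise and couple less reliably. For 500 mg, I'd start with about 5 to 10 mmol and test either deprotection on 20 mg first, checking by LC-MS that the bromine survives.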